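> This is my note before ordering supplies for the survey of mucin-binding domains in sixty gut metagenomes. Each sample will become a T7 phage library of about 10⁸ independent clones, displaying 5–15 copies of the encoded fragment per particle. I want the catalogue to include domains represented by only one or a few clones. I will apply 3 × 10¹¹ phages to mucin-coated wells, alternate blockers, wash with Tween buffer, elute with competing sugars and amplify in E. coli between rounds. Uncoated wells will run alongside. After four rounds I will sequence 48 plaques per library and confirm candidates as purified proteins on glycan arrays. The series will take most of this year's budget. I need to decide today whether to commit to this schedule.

Take one rare binder through your schedule. With 3 × 10¹¹ phages and 10⁸ clones, it enters the first well as roughly 3,000 particles, assuming even representation. If one percent are recovered, thirty survive, while at a tenth of that recovery only three do. Some clones will be lost here, but the input is reasonable, and displaying 5–15 copies should help weak glycan binders withstand washing.

Plastic and blocker binders come along too, but alternating blockers, uncoated wells and sugar elution already address them. The sugars will favour domains that they can displace, which limits the catalogue's scope without defeating it. Purified proteins on arrays should remove most remaining false positives.

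The survivors then enter E. coli, where they compete on growth as well as binding. A clone with a burdensome insert that yields a third as many progeny per amplification falls twenty-sevenfold behind over three amplifications. Differences in capture compound in the same way, and domains that began as thousands of clones keep their head start. By round four, your rare binder may be enormously enriched and still make up only one particle in ten thousand.

Finally, you pick 48 plaques. That binder has about a half percent chance of appearing, and even a clone at one percent is missed about six times in ten. You would probably get repeated copies of a few real binders, all validating nicely, with nothing to tell you how much had been missed. Picking plaques earlier would not solve this, because background would then fill most of the picks.

I am confident that this schedule suits finding a few winners and would undersample the rare domains you want, so I would not commit to it. Order for two rounds, with deep sequencing of inserts from the input and from each round's mucin and uncoated eluates, and choose array candidates by mucin-specific enrichment. Run that first on two libraries, spiked with a known mucin binder at about 3,000 particles, and release the money for the other fifty-eight once you can recover it at that abundance.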